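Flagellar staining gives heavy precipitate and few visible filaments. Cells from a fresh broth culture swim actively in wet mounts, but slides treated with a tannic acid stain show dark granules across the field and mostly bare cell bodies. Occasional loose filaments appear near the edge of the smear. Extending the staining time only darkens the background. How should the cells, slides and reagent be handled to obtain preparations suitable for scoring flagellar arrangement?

The most likely explanation is that flagella are being sheared off during preparation, while broth residue or unfiltered stain produces the granules. Active swimming and loose filaments show that the cells make flagella and that the stain can reveal them, so longer staining will not help.

1. Use cells from the edge of young growth on a moist agar plate, which carries over less medium. Touch the growth with a loop, then hold it in a drop of distilled water until the drop is barely cloudy. If broth is necessary, fix with 1 to 2% formaldehyde, pellet at about 1,000 g and let the cells resuspend gently in water, washing twice. Avoid vortexing and repeated pipetting.
2. Clean new slides in acid alcohol, rinse with distilled water and dry. Water should spread evenly, because grease collects stain.
3. Let one drop run down the tilted slide and air dry. Do not spread it or heat fix, as both damage filaments.
4. Filter the stain through a 0.2 µm filter just before use, and replace it if sediment quickly returns.
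5. Try a short series, such as 5, 10 and 15 minutes for a Leifson stain, without letting it dry. Float the stain off with gentle water flow before tilting, so that the surface film does not settle on the smear.

To locate any remaining precipitate, stain a blank slide, one with sterile broth and one with washed cells. Granules on the blank implicate the reagent or glass, while granules only with broth implicate carryover. Include a known flagellated strain to check handling.

If cells remain bare, use the Ryu wet-mount method, which involves less handling. Let cells attach under a coverslip for 5 to 10 minutes, apply stain at the edge and examine 5 to 15 minutes later. Score about 100 isolated cells with clearly attached filaments, bearing in mind that partial shearing can make peritrichous cells look polar. Negative-stain electron microscopy can settle ambiguous arrangements.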